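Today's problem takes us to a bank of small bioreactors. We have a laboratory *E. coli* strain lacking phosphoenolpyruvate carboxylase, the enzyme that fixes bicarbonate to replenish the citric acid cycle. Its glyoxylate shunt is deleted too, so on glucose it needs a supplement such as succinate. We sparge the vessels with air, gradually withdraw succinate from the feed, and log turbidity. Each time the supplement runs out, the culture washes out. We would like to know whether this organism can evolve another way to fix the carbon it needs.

The usual response is to use a larger vessel and run it for months, on the theory that the right mutant has yet to arise. The flaw is that the mutant might arise every day and wash out with everything else. Aeration with air suits the native carboxylase. The possible replacements, such as malic enzyme or phosphoenolpyruvate carboxykinase, normally release carbon dioxide, and driving them backwards is likely to take much more of it.

So your first and most important step is to vary the substrate, which here arrives through the gas line. Run parallel vessels on air and on, say, 2, 5, 10 and 20 percent carbon dioxide, stopping at the highest level the wild type tolerates. Hold pH and oxygen steady. Because pH control adds salt, include an air vessel of matching osmolarity.

Second, inoculate equally, withdraw the succinate, and give slow growers a chance. Pause dilution or keep it very low for a week or more. If nothing grows, raise the carbon dioxide further, if tolerated, before enlarging the population.

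Third, isolate cells from both early and late recoveries, keeping them under the gas that selected them. Sequence them, and inspect read depth for amplified genes.

Fourth, reconstruct the mutations separately and together, and plot growth rate against carbon dioxide beside the wild type. A strain with every mutation might manage on air even though the first mutant along the way could not, so its growth does not vindicate your original setup.

Fifth, remove the suspected enzyme from the parent and repeat the successful selection. If recovery stops, it depended on that enzyme under those conditions.

I am extending a principle from one ammonium bypass in one species, so those gas levels are only starting points. Enrichment is unlikely to help if it is toxic, if another step is limiting, or if no enzyme can do the chemistry. Whenever you report a failure, state the concentrations you tried.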